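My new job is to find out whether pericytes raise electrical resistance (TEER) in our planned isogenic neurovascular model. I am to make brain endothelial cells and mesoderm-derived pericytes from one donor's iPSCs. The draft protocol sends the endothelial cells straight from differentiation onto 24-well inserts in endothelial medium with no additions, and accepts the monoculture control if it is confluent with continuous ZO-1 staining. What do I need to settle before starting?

I need to settle the control first. The draft has no ROCK inhibitor, and fresh cells plated that way lose about half their peak TEER. Pericytes underneath restore the peak, yet add nothing measurable when the cells are plated with Y-27632. I could end up announcing a doubling that a change of seeding medium would erase. Confluence and ZO-1 won't warn me, since the weaker layers look normal too.

I'll coat with collagen IV/fibronectin, seed with 10 µM Y-27632 and withdraw it at 24 hours. The inserts can then go over pericytes at one per five endothelial cells, all in endothelial medium. I won't put pericytes on the seeding surface, where adding that many first or simultaneously cuts TEER by about 90%.

Our donor's line may respond differently, so I'll also plate monocultures and co-cultures without inhibitor from the same suspension and read all four groups daily for a week. A gain confined to untreated inserts goes into my report as plating-dependent. I'll credit pericytes with further enhancement only if treated co-cultures beat treated monocultures.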